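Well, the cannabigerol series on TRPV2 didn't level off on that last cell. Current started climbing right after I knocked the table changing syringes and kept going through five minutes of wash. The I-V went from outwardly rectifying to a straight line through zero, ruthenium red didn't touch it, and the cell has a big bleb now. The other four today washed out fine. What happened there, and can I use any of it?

You almost certainly lost the seal when you knocked the table. A linear current that reverses at zero, keeps growing in wash and ignores ruthenium red is leak, and the bleb fits a damaged cell. Strongly activated TRPV2 can lose some rectification too, but you'd expect block of the inward current and some recovery, as your other four washed out.

Discard everything from the knock onward, and don't try leak subtraction, because the leak was changing. Earlier concentrations are usable if the baseline and series resistance were stable and each response plateaued with its usual rectification. Overlay the ramps and cut just before the knock, or earlier if the shape was already changing.

Without a valid top concentration, this cell can't be normalised to its own maximum or give an EC50. Keep the early points as pA/pF if your analysis allows partial series. Otherwise, log it as excluded for seal loss and use the other four.

Before the next cell, check that the perfusion outlet hasn't shifted and the table is floating, then flush the chamber and take a fresh coverslip, since cannabigerol lingers. Load every syringe before sealing, and mount the rack off the air table with slack in the tubing so that handling it can't move the pipette.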